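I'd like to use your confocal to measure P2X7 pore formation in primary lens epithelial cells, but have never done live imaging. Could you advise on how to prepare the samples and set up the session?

For a first session, I'd run a simple YO-PRO-1 uptake time course. Book about three hours, and ask the microscope's manager to help with setup and confirm the heated stage and dish holder.

Plate early-passage cells on collagen IV-coated, #1.5 glass-bottom dishes two days ahead, aiming for 70% confluence. Prepare dishes for vehicle, agonist, and agonist plus antagonist (10 µM A-438079, added 20 minutes beforehand and kept present), with two spares. Bring warm HEPES-buffered saline containing glucose, no magnesium and about 0.2 mM calcium, since divalent cations inhibit P2X7. Switch each dish into it just before imaging.

Warm the stage to 37 °C for 30 minutes. Use a 20× objective, low 488 nm power, collection at 500 to 550 nm, a widened pinhole and focus lock if available. Focus in transmitted light, because healthy cells will be nearly dark.

Add 2 µM dye, record five minutes of baseline, then gently add BzATP in dye solution down the wall to 200 µM. Image every 30 seconds for 30 minutes. Set the gain on a stimulated spare and keep it fixed.

Look for gradual nuclear brightening that the antagonist blocks, excluding cells bright at baseline. If nothing happens, add 0.1% Triton X-100 to confirm detection, then try 3 mM ATP on a fresh dish and check P2X7 expression.

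In a later session, compare uptake and onset of ethidium and the larger TO-PRO-3 beside a known pore-forming line. Some cells admit ethidium yet exclude larger dyes, so ethidium alone doesn't establish the large pore. Antagonist-sensitive uptake of both supports it.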